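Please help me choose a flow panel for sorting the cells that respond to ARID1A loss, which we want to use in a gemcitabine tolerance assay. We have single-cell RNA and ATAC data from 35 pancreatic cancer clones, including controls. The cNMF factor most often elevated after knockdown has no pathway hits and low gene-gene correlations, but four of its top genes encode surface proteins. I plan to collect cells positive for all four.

Before ordering antibodies, establish whether these cells share a state. NMF can group cells that each derepress different genes, in which case your four-marker gate would collect a rare, unrepresentative subset.

Select the highest 5% of cells with nonzero usage and calculate their median pairwise Pearson correlation over the top 20 genes. Then, for clones with 20 or more cells, find the median distance to the clone centroid in 30 principal components and its Spearman correlation with median usage.

Build a reference by permuting genes independently across cells and refitting at the same rank 30 times. Score every null factor for cell similarity and correlation with the observed clone distances. Ask whether yours is unusually low on the first and high on the second. Repeat with matched depth and within knockdown clones, and see whether usage also tracks median ATAC peak entropy.

If everything agrees, the factor describes variability. Replace the sort with a comparison of whole knockdown clones having high or low usage. This interpretation does not hold in every line, and an association with tolerance would not prove that variability causes it.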